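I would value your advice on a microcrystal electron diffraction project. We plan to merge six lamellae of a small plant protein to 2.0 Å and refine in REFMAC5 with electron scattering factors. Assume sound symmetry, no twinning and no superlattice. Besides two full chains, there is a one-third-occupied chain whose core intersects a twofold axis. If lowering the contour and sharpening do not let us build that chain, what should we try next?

Notice that the troublesome chain competes with its own symmetry image for room. Any method that averages many cells records rival arrangements on top of each other, whatever the radiation. Thresholds and sharpening act on both alike. Your potential map will therefore mix two weak chains, and you could trace from one into the other, or abandon a buildable molecule.

Next I would try an artificial supercell in which each has its own site. This is an X-ray technique, so with electrons at 2.0 Å it is an experiment.

Triple whichever axis allows chain, mate and vacancy to pack without clashes under the same operators. Use three translated copies of each ordered chain and one of the partial chain, all fully occupied. For the a axis, reindex as (3h, k, l). Keep your free-R assignments and add flags for every unmeasured reflection, so that REFMAC5 fills those terms from the model. That should separate the chains.

At least two-thirds of the terms will be calculated, and more if you have a missing wedge, so validate rotamers and geometry throughout. Edit one copy of each ordered chain, regenerate the others each round, and apply NCS restraints. Finish by collapsing to the true cell, with the partial chain at 0.33, and refining once against the original data. Deposit that model only if R-free and the difference map bear out your changes.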